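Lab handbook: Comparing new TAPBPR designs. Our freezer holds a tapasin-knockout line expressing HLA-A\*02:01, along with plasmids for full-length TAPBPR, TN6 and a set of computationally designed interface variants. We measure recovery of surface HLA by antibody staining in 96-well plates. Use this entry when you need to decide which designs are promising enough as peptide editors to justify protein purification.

Most people would first transfect the full-length plasmids and count on TN6 to mark zero activity. However, native TN6 rescues well despite losing binding to folded MHC-I, probably because it still chaperones nascent molecules. Poor editors could therefore pass.

1. Move each luminal domain onto the HLA-G transmembrane domain. This lets it reach the surface and makes rescue sensitive to the TN6 mutations.
2. Plate empty vector, plus wild type and TN6 with each anchor. The expected contrast rests on overexpression in one cell line, so it needs checking in ours.
3. Convert fluorescence to (mutant − vector)/(wild type − vector) for each anchor separately. This sets the baseline to zero and wild type to one.
4. Expect native TN6 to score high, and proceed only if chimeric TN6 is near zero. Otherwise the signal cannot stand in for editing.
5. Rank the chimeric designs and stain for total and surface TAPBPR, because expression or localization can hide an active protein.
6. Purify the leading ectodomains and measure fluorescent peptide loading, because rescue is only a proxy.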